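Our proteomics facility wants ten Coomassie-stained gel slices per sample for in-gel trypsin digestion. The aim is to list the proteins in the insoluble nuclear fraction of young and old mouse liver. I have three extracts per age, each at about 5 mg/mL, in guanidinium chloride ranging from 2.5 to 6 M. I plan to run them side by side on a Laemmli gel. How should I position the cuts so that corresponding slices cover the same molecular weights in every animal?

Gel-slice identifications arise from proteins that have been coated with SDS, stacked and separated by size, so matching cuts only works if the lanes migrate alike. Your extracts contain unequal amounts of guanidinium, which precipitates dodecyl sulfate and disrupts stacking. Loaded as they are, they could put the same protein into different slices. You can address this on the gel, without first purifying them.

1. Set all six to approximately 3 M. With V as the starting volume and C as its molarity, dilute stronger extracts with V(C/3 − 1) of water, and supplement weaker ones with V(3 − C)/5 of 8 M stock. A 6 M extract doubles in volume, so base your loads on the new protein concentrations.
2. Combine sample and 5× Laemmli buffer at 4:1, giving about 2.4 M guanidinium. Boil and load straight away.
3. Keep the gel at 80 V until you see a deposit in the wells and the blue front has moved into the stacker. Both must happen before you rinse. The deposit is expected, and enough protein appears to travel ahead into the gel.
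4. With the supply off, flush the wells and exchange the buffer in the gel compartment for fresh running buffer.
5. Run to completion and stain with Coomassie.
6. Confirm uniform lane widths and distinct bands across the size range. Then cut ten slices at shared boundaries, guided by the ladder and prominent common bands.

Do not cut distorted lanes. Verify the salt adjustment and rerun with smaller volumes. For weak lanes, verify the input and delay the flush a little. Resort to ethanol precipitation if neither helps.

The procedure rests on limited evidence, and recovery has not been established. A pilot with known proteins, with and without guanidinium in well-separated lanes, can expose losses or mobility changes. Absolute quantification would need its own validation.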